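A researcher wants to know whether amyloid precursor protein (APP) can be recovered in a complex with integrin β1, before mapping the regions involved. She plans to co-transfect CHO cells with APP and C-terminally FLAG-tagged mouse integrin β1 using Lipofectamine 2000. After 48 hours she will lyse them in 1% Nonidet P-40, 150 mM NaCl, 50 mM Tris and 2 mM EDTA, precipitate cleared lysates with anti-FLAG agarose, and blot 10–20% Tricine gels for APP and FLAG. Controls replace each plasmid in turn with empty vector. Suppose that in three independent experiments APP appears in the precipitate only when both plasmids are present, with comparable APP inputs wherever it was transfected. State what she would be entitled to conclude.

Let's draw the three lanes and ask what changes between them. With APP alone, we have the same beads, antibody and detergent, and a comparable amount of APP, but no tagged integrin. If APP simply stuck to agarose or cross-reacted with anti-FLAG, we would see it there. With integrin alone, we check whether the bait or antibody chains produce a band that could be mistaken for APP. Both lanes are negative, and the matched inputs rule out co-transfection merely supplying more APP.

One thing doesn't cancel completely: only beads carrying bait have a membrane protein on them, along with its detergent and lipid. Could APP ride along in a shared membrane fragment? We would need appreciable incomplete solubilisation, and 1% Nonidet P-40 with physiological salt, followed by clearing, usually disperses most such membrane. It remains possible, and an unrelated FLAG-tagged membrane protein would be a useful comparison during mapping, but it is not the likeliest explanation. The EDTA would tend to weaken cation-dependent integrin binding, so it is more likely to hide an association than to create this one.

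We should also consider overexpression. High concentrations of two proteins in the same CHO membranes can favour a weak association that is rare in neurons. That could matter considerably for a physiological claim. Her question, however, is whether the complex can be recovered, and she intends to map it in this kind of system, so the concern doesn't change her answer.

She is entitled to conclude that APP reproducibly co-immunoprecipitates with FLAG-tagged integrin β1 from co-transfected CHO cells, and so can be recovered in a complex with it under these conditions. That is a sound basis for mapping. We haven't shown direct binding, since a hamster α subunit or another partner could bridge them, nor where the complex forms or whether it exists at natural levels in neurons.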